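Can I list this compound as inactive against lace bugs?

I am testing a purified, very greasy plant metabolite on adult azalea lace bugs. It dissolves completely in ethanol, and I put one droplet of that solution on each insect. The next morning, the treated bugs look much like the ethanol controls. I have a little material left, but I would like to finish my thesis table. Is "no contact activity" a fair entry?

Best answer: That entry could mistake poor delivery for poor potency. Even a perfectly dissolved compound may barely cross insect wax, making it look ten or more times weaker than it is. Before trying more compound or another solvent, repeat with 0.01% (v/v) Tween-80 in every dose and the control. Run the same doses in plain ethanol alongside, with their own control. Activity only with the surfactant means formulation was the obstacle. Support for this is limited and comes mainly from psyllids, so use that pairing to check benefit and tolerance in lace bugs.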